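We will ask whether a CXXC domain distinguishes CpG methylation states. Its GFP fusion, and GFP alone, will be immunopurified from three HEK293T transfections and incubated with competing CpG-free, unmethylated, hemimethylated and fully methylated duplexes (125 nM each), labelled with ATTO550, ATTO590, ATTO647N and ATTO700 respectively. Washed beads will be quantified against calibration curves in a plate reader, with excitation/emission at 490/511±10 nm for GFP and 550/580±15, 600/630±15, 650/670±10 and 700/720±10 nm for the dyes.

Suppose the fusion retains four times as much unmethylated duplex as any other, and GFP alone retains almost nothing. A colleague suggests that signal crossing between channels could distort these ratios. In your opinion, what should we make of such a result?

A dye contributes to another channel only to the extent that it both absorbs at that channel's excitation wavelength and emits within its detection window. These four dyes are spaced about 50 nm apart, and each is read with its own excitation and a narrow emission band. The two partial overlaps multiply, so leakage between neighbours should be roughly a few percent, and much less between more distant dyes. GFP is essentially unexcited at the 600 nm used for the unmethylated duplex.

Could that leakage create a fourfold preference? If the duplexes were really bound equally, about three quarters of the ATTO590 reading would have to come from the other fluorophores, which is far beyond what these settings should allow. Spill from the abundant unmethylated duplex into neighbouring channels would, if anything, raise the competitors' readings and slightly understate the preference. Any error in the GFP reading cancels when the duplexes are compared, because all four share the same beads and the same protein denominator.

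Crosstalk therefore does not change the interpretation. The calibration curves account for differences in dye brightness, and the nearly empty GFP control shows that retention depends on the CXXC domain. Report that the domain preferentially binds unmethylated CpG DNA, retaining about four times as much as CpG-free, hemimethylated or fully methylated DNA under these competitive conditions, and give the spread across the three transfections.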